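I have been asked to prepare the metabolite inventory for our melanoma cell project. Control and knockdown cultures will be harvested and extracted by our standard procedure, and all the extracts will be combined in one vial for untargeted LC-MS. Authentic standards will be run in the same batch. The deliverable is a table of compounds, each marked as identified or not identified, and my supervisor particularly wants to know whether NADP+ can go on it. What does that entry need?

The usual approach is to take the untargeted run at its word, and its flaw is that it can get the direction of a change in the NADP pool wrong, even with replicates and matched controls. That is known from just one case in cultured cancer cells, and nobody knows the cause. If I had to say whether the knockdown raises or lowers NADP+ plus NADPH, I would grow fresh cultures, quench them rapidly, measure both forms against calibration curves and normalize to cell number.

But everything here goes into one vial, and the table only records identity. There is no difference between groups to get backward. Losing some of the compound could make it harder to detect, but a good match to the standard would still show that it is in the extract. So the ordinary identification procedure is enough.

First, I will run the combined extract, an extraction blank and the NADP+ standard under the same conditions.

Second, I will compare the candidate peak with the standard for accurate mass and retention time, using our normal tolerances.

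Third, I will compare their fragmentation spectra, since mass alone does not establish identity.

Fourth, I will look at the blank and the injection order to make sure that the peak is not background or carryover from the standard.

Fifth, I will record the evidence beside the entry. If there is no convincing peak, I will write "not identified", which does not mean that the cells lack the compound.

None of these steps calls for new cultures or a second assay, and the entry will say nothing about amounts or the effect of the knockdown. I will go ahead with the standard workflow and list NADP+ as identified if it matches.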